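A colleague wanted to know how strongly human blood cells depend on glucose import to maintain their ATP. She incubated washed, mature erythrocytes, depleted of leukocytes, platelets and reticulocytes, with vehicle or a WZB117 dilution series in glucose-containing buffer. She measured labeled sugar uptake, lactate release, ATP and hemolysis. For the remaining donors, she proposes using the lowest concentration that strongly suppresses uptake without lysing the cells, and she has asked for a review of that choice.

Her way of choosing the dose is sound for this preparation. It becomes unreliable in cells that also make ATP by respiration. In activated human CD4+ T cells, for example, oxygen use can decline at just 1 µM WZB117, roughly a hundredth of the concentration that shuts down glycolysis. Survival then says little about selectivity, and there may be no selective concentration at all. Reports are inconsistent, so anyone working with respiring cells should check by measuring both pathways across the dose range.

Her preparation, however, consists of mature erythrocytes. They have no mitochondria and obtain their ATP from glycolysis, and the blood cells that do respire have been removed. There is no mitochondrial respiration for the compound to suppress, so an oxygen consumption titration would not change her decision.

She should proceed with the lowest effective, nonhemolytic concentration, keep the solvent equal in all tubes, and compare ATP with each donor's time-matched vehicle sample. An ATP decline that accompanies reduced uptake and lactate release can be read as support for dependence on glucose import.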